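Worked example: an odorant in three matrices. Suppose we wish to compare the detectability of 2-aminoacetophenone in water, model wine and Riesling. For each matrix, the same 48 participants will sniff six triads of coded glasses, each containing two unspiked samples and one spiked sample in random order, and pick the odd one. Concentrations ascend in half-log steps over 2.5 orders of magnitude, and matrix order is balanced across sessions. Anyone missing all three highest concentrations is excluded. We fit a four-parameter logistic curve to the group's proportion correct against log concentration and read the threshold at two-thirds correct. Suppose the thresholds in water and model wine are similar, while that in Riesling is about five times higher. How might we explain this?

In a triangle test, guessing gives one-third correct, so two-thirds correct corresponds to detection on half the trials after allowing for chance. A fivefold shift is about 0.7 log units, or nearly one and a half concentration steps, which is substantial with the same panel and balanced order. The similarity between water and model wine suggests that ethanol and acidity have little net effect. The explanation should therefore lie in what real wine adds, chiefly its own aroma and its non-volatile constituents.

One possibility is that the wine holds back or consumes the odorant. To explain the whole shift, binding or reaction would have to lower its headspace concentration by about 80%. That is unlikely for a small, only moderately hydrophobic molecule in a freshly spiked white wine containing little protein or phenolic material, although a minor contribution is possible.

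Riesling can also contain 2-aminoacetophenone already, in which case participants are detecting an increment over a background. People can typically discriminate odour concentration changes of roughly tens of percent, so the background would need to be around ten times the water threshold or more to explain the shift alone. Such a wine would probably already show an atypical ageing note. In a sound wine, native material should contribute only modestly.

The likeliest explanation is perceptual masking. In water and model wine, the spiked glass carries a distinctive smell against a simple background. In Riesling, the same smell must be picked out from esters, terpenes and other volatiles, some with overlapping floral and fruity character, so about five times as much is needed. The figure describes the added concentration for this wine and panel, and shows that water or model wine would overstate detectability in it. Measuring native and headspace concentrations would test the interpretation: similar headspace levels at equal spikes, with little native odorant, would confirm masking.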